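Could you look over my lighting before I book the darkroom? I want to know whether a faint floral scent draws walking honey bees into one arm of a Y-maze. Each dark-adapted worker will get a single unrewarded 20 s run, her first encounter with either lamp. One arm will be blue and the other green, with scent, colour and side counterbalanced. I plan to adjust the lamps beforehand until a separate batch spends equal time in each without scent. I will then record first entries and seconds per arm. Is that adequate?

Yes, set the lamps as you propose. Equal time becomes misleading when walking honey bees choose between UV and either blue or green. In those pairings, UV loses the first choice and overtakes later, so the totals conceal an early imbalance.

Your pair is blue and green, and both will be new to every bee. Once matched on time, that pair stays balanced from the first entry to the end of the trial. One calibration therefore serves both of your measures, and you need no separate intensity series for first entries.

Dark-adapt the calibration batch just as you will the experimental bees. Run them individually for 20 s with clean air in both arms, swapping the colours between sides, and adjust one lamp until the mean times agree. Confirm that setting with fresh workers and lock it.

Then run the scent experiment with the counterbalancing you describe, cleaning the maze between bees. Report the fraction entering the scented arm first and the share of arm time spent there.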